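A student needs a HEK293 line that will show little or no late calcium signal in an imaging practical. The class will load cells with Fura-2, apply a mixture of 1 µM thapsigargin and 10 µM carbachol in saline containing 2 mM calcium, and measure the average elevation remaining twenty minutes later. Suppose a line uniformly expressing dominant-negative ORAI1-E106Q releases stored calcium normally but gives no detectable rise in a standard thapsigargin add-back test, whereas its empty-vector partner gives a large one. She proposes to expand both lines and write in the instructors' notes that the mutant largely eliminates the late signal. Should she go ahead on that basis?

The line was validated with thapsigargin alone, whereas the class will add carbachol too, so I need to consider what that adds. Through endogenous muscarinic receptors, carbachol generates diacylglycerol as well as IP3, and could open TRPC channels independently of store depletion. That would worry me in cells overexpressing TRPC3 or TRPC6. In ordinary HEK293 cells, however, sustained muscarinic calcium entry depends mainly on ORAI channels, and I expect any bypass to be small at twenty minutes. Arachidonate-regulated entry also uses ORAI1, so the pore mutant should suppress that too.

Could released calcium simply linger? Thapsigargin prevents its return to the ER, but plasma membrane pumps still export it. Carbachol speeds the emptying of the same store, so the transient should be over well before the measurement. Having 2 mM calcium present throughout doesn't create a new entry route, and the add-back test already shows that the main one is blocked. Uniform expression makes a responding subpopulation unlikely, while normal release shows that the cells can store calcium and report it.

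Fura-2 also buffers calcium, and it can leak or accumulate in organelles over twenty minutes. Those effects may broaden the transient or shift the baseline a little, but should affect both lines similarly and are unlikely to imitate a large plateau. Carbachol could also trim the control plateau through protein kinase C, although I wouldn't expect it to erase such a strong response while the stores stay empty.

She should go ahead and expand both lines. I think it very likely that the mutant will show an early transient followed by little late elevation, so "largely eliminates the late signal" is suitable wording for the notes.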